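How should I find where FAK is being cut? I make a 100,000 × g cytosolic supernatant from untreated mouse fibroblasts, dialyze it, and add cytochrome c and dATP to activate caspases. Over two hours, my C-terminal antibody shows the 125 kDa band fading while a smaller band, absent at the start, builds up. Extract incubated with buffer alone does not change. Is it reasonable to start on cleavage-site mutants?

Your band appears in dialyzed, high-speed cytosol, which has no nuclei and cannot support protein synthesis. It must come from protein already in the tube, so go ahead with mapping.

This pattern needs more care in living cells. There, DNA damage can induce FRNK, a roughly 40 kDa protein that matches FAK's C terminus and is transcribed from an internal promoter. If FAK is lost at the same time, the blot mimics cleavage, and you would first ask whether the small band appears without the parent. Your extract cannot make new FRNK, so that test is unnecessary.

Run one reaction with QVD-OPh to check caspase dependence, confirming inhibition with a known substrate. Use the fragment's size and your antibody's epitope to shortlist aspartates, or identify its new N terminus by mass spectrometry. Change each candidate to alanine, purify tagged wild-type and mutant FAK, and add equal amounts to activated extract. Blot for the tag so that endogenous FAK does not contribute. The correct mutation should prevent that fragment from forming.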